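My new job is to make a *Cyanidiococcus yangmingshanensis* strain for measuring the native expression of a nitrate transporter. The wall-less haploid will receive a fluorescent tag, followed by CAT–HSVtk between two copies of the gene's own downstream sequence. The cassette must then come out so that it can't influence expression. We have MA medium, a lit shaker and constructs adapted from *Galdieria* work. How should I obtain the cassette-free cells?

Most people would worry about a scar disturbing expression, but the repeats are native sequence, so recombination will leave just the single copy that belongs there.

What concerns me more is that the system comes from another genus, and it would be easy to inherit its drug along with its DNA. A marker can move between relatives without bringing the same drug sensitivity. Wherever a rare event is recovered by killing everything else, a drug that merely slows the unwanted cells leaves them in charge of the culture.

My rare event is excision, and the customary drug would be ganciclovir. It works in *Galdieria partita*, yet only slightly inhibits *Cyanidiococcus* expressing CAT–HSVtk. The difference is unexplained, so I couldn't have deduced it from the construct. I would get a healthy, fluorescent culture, and could end up reporting native expression from cells that still have the cassette beside the gene.

The drug for this alga is 5-fluoro-2′-deoxyuridine (5-FdU), which is distinct from 5-fluorouracil. I'll move the tagged strain into chloramphenicol-free MA with 10 µg/mL, and grow both it and wild type with and without drug, adding twofold steps either side because the strain is new. By day 7, most treated marker-bearing cells should be dead and wild type alive. I'll leave the dead-looking flask on the shaker, expecting recombinants at about day 21. Before measuring fluorescence, I'll isolate clones, run flanking and cassette-specific PCRs, and check that chloramphenicol sensitivity has returned.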